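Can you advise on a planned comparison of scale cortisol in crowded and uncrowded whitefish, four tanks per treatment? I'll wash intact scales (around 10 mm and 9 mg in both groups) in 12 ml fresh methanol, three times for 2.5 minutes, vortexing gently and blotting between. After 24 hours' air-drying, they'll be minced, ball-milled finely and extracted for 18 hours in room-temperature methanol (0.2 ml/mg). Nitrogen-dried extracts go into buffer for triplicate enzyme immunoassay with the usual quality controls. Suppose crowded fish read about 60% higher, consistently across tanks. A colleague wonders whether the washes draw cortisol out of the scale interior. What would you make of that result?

I would take it that the crowded fish accumulated more cortisol in their scales, consistent with greater cortisol exposure over the preceding period.

Methanol does dissolve cortisol, so your colleague's question is reasonable, but the washes total only 7.5 minutes on intact scales, where cortisol has to diffuse out of a dense, partly mineralised collagen matrix. Your extraction lasts about 140 times longer and works on fine powder. Any loss from the interior during washing should be modest by comparison.

More importantly, the scales are the same size and mass in both groups and are washed identically, so they should lose about the same fraction. If both lost a tenth, for example, true values of 100 and 160 would read as 90 and 144, which is still a 60% difference. To create that gap from equal starting levels, uncrowded scales would have to retain nearly 40% less than crowded ones, and nothing here suggests that.

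Keep the washes as planned, and analyse the difference with tank as the replicate, four per treatment.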